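Picture two sharp peaks of firing, half a cycle apart. Thalamic neurons often produce them when alternating current is applied to the cerebellum. The standard locking score treats each spike's phase as an arrow and averages the arrows, so a tightly entrained cell can score nearly zero.

Or take a plasmid edited by Cas9 in zebrafish embryos. Extract DNA from whole embryos and a good guide can look useless, probably because unedited copies in the cytoplasm swamp the edited ones in nuclei. Either way, something strong fades when unlike contributions are combined.

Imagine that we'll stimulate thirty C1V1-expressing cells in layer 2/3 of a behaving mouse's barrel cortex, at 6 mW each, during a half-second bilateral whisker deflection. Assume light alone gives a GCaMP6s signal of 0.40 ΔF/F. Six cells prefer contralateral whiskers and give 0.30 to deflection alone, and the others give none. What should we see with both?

Like nucleus and cytoplasm, these are two compartments inside one sample. We face dilution here, without the cancellation of opposing arrows. An overall shortfall would understate the affected cells' loss and wrongly charge some of it to the rest.

Which cells lose is something you have to be told: untuned and oppositely tuned ones, by about 0.1 ΔF/F. Well-driven cells deliver roughly their whole sum. Expect about 0.70 from the six and 0.30 from the other twenty-four. Plot each group against its own prediction, and don't subtract the ensemble's average shortfall of 0.08 from the six.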